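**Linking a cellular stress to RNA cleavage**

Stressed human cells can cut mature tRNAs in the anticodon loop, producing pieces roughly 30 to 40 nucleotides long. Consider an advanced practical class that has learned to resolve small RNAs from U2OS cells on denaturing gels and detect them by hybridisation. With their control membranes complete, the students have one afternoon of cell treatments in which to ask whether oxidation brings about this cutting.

The choice of reagent largely decides the answer, because two processes govern yield. Angiogenin and related RNases begin cutting once they separate from their inhibitor, RNH1. The products accumulate further when oxidation inactivates RTCB, a ligase believed to rejoin them.

Hydrogen peroxide affects RTCB alone and produces hardly any halves, making oxidation seem irrelevant. Arsenite triggers only the separation and cleaves around one or two percent of tRNA. Since the antioxidant N-acetylcysteine (NAC) fails to stop this, those halves are weak evidence for oxidation. Menadione drives both processes, and its strong response vanishes with NAC.

The class should therefore expose cells to 100 µM menadione for 2 hours, with parallel cultures receiving vehicle, 5 mM NAC, or menadione and NAC together. Membranes are hybridised for 5′ halves of tRNA-Gly-GCC and initiator tRNA-Met, then for precursor tRNA-Tyr fragments, a sign of failed ligation. A further culture pairing menadione with a non-thiol antioxidant addresses NAC's direct reaction with the drug.

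Agreement across laboratories is incomplete, so instructors should confirm induction and rescue in their own cells beforehand.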